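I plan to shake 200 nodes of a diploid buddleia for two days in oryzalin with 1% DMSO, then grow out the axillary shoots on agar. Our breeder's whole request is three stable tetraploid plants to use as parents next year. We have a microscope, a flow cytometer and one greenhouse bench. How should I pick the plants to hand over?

You will be collecting hits after a treatment with several components, and hits can arise without the activity that was meant to produce them. On peptide arrays, for instance, even a disabled phosphate-removing enzyme can produce apparent substrates, for reasons unknown. Likewise, nodes shaken with solvent alone can give tetraploids, so some of yours might owe nothing to oryzalin.

This misleads only someone who makes a claim about what the drug did. Your breeder wants parents, and a stable tetraploid serves whatever doubled it. A drug-free group couldn't change which plants you choose.

Treat all 200 nodes, then screen one shoot per survivor by flow cytometry against the diploid parent. Keep those that read as wholly tetraploid, and discard mixoploids, which contain cells of different ploidies. Root more than you need, retest new growth in the greenhouse, and hand over three that have stayed tetraploid.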